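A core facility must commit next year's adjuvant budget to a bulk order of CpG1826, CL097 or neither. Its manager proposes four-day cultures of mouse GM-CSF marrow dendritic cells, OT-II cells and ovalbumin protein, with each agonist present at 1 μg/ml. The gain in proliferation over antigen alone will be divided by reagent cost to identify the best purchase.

**1. What would a quick calculation get wrong?**

It would advise buying neither. Both agonists suppress proliferation in these cultures, leaving practically none on day four, so both gains would be negative. The facility would pass over CpG, which does increase expansion in mice.

**2. How should the cultures be run and interpreted?**

Test every condition with solvent only, with 40 μM L-NMMA, with 10 μM indomethacin and with both. The drugs inhibit nitric oxide synthase and cyclooxygenase respectively. They also improve the antigen-only response, so each arm needs its own reference. L-NMMA hardly helps, indomethacin helps somewhat, and together they recover far more. Two independently suppressive pathways are the probable explanation, but an inadequate L-NMMA dose remains possible.

**3. Which result should authorise the order?**

An animal result should, because the best rescue need not identify the best adjuvant. One suitable regimen gives OT-II recipients 25 μg ovalbumin plus 20 μg agonist in incomplete Freund's adjuvant, with no inhibitors. Day-four lymph node proliferation does not distinguish these agonists, so place the order on day-eleven splenic OT-II counts.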